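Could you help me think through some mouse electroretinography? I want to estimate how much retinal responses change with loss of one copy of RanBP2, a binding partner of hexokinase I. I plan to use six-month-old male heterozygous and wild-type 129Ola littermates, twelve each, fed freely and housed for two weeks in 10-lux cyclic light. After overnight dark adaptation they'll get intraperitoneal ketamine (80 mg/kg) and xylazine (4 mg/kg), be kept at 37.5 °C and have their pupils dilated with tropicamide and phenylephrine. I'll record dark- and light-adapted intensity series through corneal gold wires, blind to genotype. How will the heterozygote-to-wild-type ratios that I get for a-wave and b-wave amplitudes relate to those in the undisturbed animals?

I first wonder about blood glucose. Ketamine with xylazine can raise it substantially in fed mice, perhaps two- to threefold as a rough estimate, and retinal responses are sensitive to glucose. With a hexokinase partner involved, could the anaesthetic create a genotype difference?

A shared proportional effect cancels in the ratio. To manufacture, say, a 25% amplitude deficit, I would need quite different glucose excursions or markedly different retinal sensitivity to them. The rise comes largely from xylazine suppressing insulin release through alpha-2 receptors, which should happen in both genotypes. Liver and beta cells rely mainly on glucokinase, and insulin-stimulated muscle uptake relies heavily on hexokinase II, so a partial disturbance of hexokinase I gives me little reason to expect very different excursions. Even a modest clearance defect should matter less once insulin is suppressed in both groups.

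Could the extra glucose instead mask a retinal deficit? Hexokinase I has a Km well below a millimolar and should already be close to saturation in fed animals, so more substrate would do little to replace missing enzyme capacity. Some differential benefit is possible, but I would expect it to be small.

I therefore expect your a-wave and b-wave ratios to approximate those in undisturbed animals, under both dark and light adaptation, although absolute amplitudes and timing will shift with anaesthesia. I would go ahead, starting each series at a fixed interval after injection so that both genotypes are recorded at the same stage of the glucose rise.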